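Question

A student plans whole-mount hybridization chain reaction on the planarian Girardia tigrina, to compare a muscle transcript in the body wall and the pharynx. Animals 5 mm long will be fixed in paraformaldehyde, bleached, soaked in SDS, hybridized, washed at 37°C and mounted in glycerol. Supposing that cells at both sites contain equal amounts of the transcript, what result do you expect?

Model answer

The two targets lie at different distances from the solution carrying the reagents. Where entry is slow, the more enclosed target reacts less and seems less plentiful. Thus coarse cellulose gives falsely low glucose after a standard acid treatment, probably because the acid hasn't soaked through its dense particles.

The body wall is like a particle's surface and the pharynx like its core. I would expect dimmer pharyngeal cells, wrongly suggesting lower expression, although this needs testing in Girardia.

In Schmidtea mediterranea, SDS improves neither depth nor brightness, and proteinase K improves mainly depth. DEEP-Clear S1 markedly improves both, by an unproven mechanism, with no further gain from protease. The student should try S1 for 30 minutes at 37°C after bleaching, alongside digested and untreated animals. Probe washes should move to room temperature, which gives about threefold more signal in Schmidtea. Glycerol is suitable, unlike Scale S4, which abolishes fluorescence. If access is limiting and S1 relieves it, the gap between pharynx and body wall should narrow.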